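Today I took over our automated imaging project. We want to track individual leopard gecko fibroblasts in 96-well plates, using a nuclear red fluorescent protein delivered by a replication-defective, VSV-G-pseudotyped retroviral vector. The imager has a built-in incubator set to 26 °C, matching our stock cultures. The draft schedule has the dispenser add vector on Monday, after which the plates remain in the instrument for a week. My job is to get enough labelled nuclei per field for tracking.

Keeping plates at their growth temperature throughout is customary, but mammalian retroviral vectors deliver poorly in such cool conditions. Infection needs its own setting. I will schedule 12–20 hours with vector in a humidified 37 °C, 5% CO₂ incubator, then change the medium and load the imager at 26 °C. Support for this is limited and comes from turtle cells, so I will first try matched plates at 26, 30 and 37 °C, with vector-free controls, and keep whichever gives the most red cells that go on dividing.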